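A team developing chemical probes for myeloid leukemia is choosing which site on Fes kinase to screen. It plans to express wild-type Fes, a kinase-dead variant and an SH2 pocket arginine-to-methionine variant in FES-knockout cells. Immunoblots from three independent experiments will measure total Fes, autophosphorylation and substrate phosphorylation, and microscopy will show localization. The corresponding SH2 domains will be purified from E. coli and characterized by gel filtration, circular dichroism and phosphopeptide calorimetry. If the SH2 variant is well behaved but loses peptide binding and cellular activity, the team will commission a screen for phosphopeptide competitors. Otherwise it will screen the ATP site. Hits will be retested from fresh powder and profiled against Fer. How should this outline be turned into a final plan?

The outline handles the usual weaknesses of a mutant experiment well. Gel filtration and circular dichroism should reveal aggregation or gross misfolding, total Fes blots should reveal instability, and the knockout background and kinase-dead control tie phosphorylation to Fes. Fresh powder and Fer profiling are sensible ways to assess hits.

The difficulty is that the mutation produces an empty, altered pocket, whereas a competitor produces an occupied one. In Fes, the SH2 domain packs against the kinase's N-terminal lobe and supports its active conformation, so ligand binding may stabilize the active enzyme. The mutant could lose activity because that support is weakened, even though the isolated domain looks normally folded. A compound filling the pocket might preserve the support and leave Fes active, or even stimulate it. Every planned criterion could thus be met while the screen delivers binders that do not inhibit.

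That outcome is uncertain. If the pocket mainly recruits substrates or positions Fes in the cell, competition could work well. Altered localization would favor that reading, but would still not show what occupying the wild-type pocket does to catalysis. The phosphopeptide already needed for calorimetry offers an inexpensive test.

The final plan should keep the outlined work and add an occupancy experiment before any screen is commissioned. The phosphopeptide should be titrated to saturation into purified wild-type Fes, preferably full length, alongside a nonbinding control peptide that cannot be phosphorylated. Initial rates should be measured for autophosphorylation and for phosphorylation of a protein substrate that docks through the SH2 domain. If the mutant meets the stated criteria and the peptide specifically suppresses substrate phosphorylation without stimulating the kinase, the competitor screen is justified. If the peptide activates Fes or has no effect, the team should screen the ATP site.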